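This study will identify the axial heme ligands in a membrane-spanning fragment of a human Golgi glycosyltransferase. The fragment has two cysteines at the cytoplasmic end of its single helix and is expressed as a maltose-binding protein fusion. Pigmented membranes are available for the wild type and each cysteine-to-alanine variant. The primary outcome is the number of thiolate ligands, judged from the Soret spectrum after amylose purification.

Ligands will be assigned only after comparing detergents, since a single detergent may remove a ligand, leave heme attached and cause an undercount. Wild-type membranes will be solubilized separately in 1% fresh Triton X-100 and 2% dodecyl maltoside, then purified at 0.1% and 0.2%, respectively. Spectra will use matched blanks. If only one preparation shows the two-thiolate bands near 370 and 450 nm, all variants will be compared in that detergent. Triton's advantage is not established generally. Both spectra will be reported, and neither will be taken as proof of native coordination.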